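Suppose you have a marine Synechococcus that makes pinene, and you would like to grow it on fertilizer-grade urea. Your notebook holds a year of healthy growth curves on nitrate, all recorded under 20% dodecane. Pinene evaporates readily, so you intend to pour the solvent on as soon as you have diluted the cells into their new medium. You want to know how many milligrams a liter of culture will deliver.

What does that notebook actually establish? It shows that your cells tolerate dodecane on nitrate. On urea, the same layer can hold back a thin culture. Think about the trade you would be making. You catch three extra days of pinene from very few cells, and you risk weakening the population that must produce for weeks. Sensitive cultures should get a head start of roughly 72 hours.

We know this only from one Cyanothece strain, and the mechanism is unresolved, so ask your own organism. Give three flasks solvent immediately, give three solvent on day three, and leave three without it. Repeat that layout on nitrate, at two moles per mole of urea to equalize nitrogen. Then divide each overlaid culture's growth by its solvent-free counterpart's. A low ratio tells you the solvent is hurting.

Finally, total the pinene in the remaining overlay and all your withdrawn samples, and divide by culture volume. Let that number pick your timing. If immediate addition leaves growth intact, you can keep your original plan.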